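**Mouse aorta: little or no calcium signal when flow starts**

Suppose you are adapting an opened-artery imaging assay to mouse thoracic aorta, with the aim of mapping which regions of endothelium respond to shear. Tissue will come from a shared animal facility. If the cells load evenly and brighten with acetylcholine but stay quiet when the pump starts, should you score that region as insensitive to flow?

Find out which product or method killed the mice, and use tissue from CO₂-killed animals before scoring any region as insensitive. In excised rat carotids, the pentobarbital product Pentoject almost abolishes flow-evoked endothelial Ca²⁺ signals, and ordinary washing does not restore them. Acetylcholine still works, because it tests only its receptor and later steps. The effect is established in rat carotid, so treat it as possible in mouse aorta.

1. Ask for the brand, dose and route of any injection. Euthatal preserves the rat response at 200 mg/kg intraperitoneally, the same dose at which Pentoject suppresses it, so "pentobarbital" is an incomplete answer.
2. Verify that saline actually passes over the endothelium and contains pyruvate. Omitting pyruvate costs about a quarter of the peak in rat carotids, but adding it does not rescue Pentoject tissue.
3. Arrange approved CO₂ overdose for the next animals. This is the most important change.
4. Make fresh saline at pH 7.4 containing (mM) 145 NaCl, 4.7 KCl, 2 MOPS, 1.2 NaH₂PO₄, 5 glucose, 2 pyruvate, 0.02 EDTA, 1.17 MgCl₂ and 2 CaCl₂.
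5. Taking the rat settings as your starting point, pin the vessel open and load with 5 µM Cal-520/AM, 0.02% Pluronic F-127 and 0.35% DMSO for 30 minutes at 37 °C.
6. Wash, and leave for 30 minutes at room temperature.
7. Mount face down on 200 µm spacers in a chamber 1.5 cm wide.
8. Record at 10 Hz with flow at 1.5 ml/min, and repeat after 20 minutes.
9. Finish with 100 nM acetylcholine. Failure of both stimuli points to damage or poor loading. Continued failure of flow alone in CO₂ tissue calls for examining the applied shear and the preparation.

Set aside recordings from mice given Pentoject or an unidentified product, and build the map from CO₂-killed animals.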